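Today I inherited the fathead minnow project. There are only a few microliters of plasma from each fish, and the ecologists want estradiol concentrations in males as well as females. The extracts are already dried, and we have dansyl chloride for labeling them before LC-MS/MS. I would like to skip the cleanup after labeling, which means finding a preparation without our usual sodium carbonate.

I will dansylate with quinuclidine free base in acetonitrile, adding enough to neutralize the HCl formed and starting at 60 °C for 15 minutes. That should preserve the carbonate yield. Reaching for 4-dimethylaminopyridine (DMAP) would cost roughly a third of my product, which the male samples can hardly spare. DMAP would be reasonable with the activated aryl fluoride MPDNP-F, so my choice follows the label. Since this guidance has little independent confirmation, I will first check absolute peak areas against carbonate, using equal estradiol spikes and desalting both sets alike.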